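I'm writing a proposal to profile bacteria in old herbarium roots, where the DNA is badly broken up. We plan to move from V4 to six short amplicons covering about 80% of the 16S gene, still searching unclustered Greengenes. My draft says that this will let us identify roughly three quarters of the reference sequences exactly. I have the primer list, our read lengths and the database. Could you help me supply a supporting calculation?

Change the draft to about 40%, roughly double what V4 gives. Coverage does not translate into uniqueness, because many entries have a near twin that differs only in bases you will not read. That estimate rests on one panel and database, so count your own figure.

1. Expand entries with up to three ambiguous bases, discard those with more, and remove duplicates.
2. Amplify the entire database in silico with about two mismatches allowed per primer. Trim products to your read lengths and remove primers.
3. Group entries with identical results across all regions, counting failure to amplify as a distinct result.
4. Divide the number that amplify and sit alone by the total number of entries. Repeat for V4 and for each added region.

Put those fractions in the proposal. You can fairly promise much smaller groups of indistinguishable sequences, while stating that most entries will probably remain in groups. If your biological question only concerns genera, say so, because one region often suffices for that.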